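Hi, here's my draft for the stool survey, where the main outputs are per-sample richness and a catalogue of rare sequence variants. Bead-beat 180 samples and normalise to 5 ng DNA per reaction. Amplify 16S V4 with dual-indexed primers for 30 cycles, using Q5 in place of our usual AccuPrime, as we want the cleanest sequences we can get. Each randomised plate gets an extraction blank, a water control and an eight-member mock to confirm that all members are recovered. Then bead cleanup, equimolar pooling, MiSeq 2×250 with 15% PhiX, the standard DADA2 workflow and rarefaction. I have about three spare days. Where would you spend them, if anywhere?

Five nanograms of stool DNA is roughly a million bacterial genomes, carrying several million 16S copies. A MiSeq run shared among about 200 libraries will give perhaps 50,000 read pairs each, so reads limit detection long before template does. That input should also dwarf reagent contamination, which your blanks will track. The 15% PhiX is ample, and 2×250 reads cover V4 almost twice, giving DADA2 good material for removing sequencing errors.

The cycle number is less well matched. A typical reaction holds enough primer for several trillion products, about a million times your starting copies. That takes 20 perfect doublings, or a few more at realistic efficiency, so the last five to eight cycles probably run near plateau. Primers are then scarce and related amplicons abundant, which encourages incompletely extended strands to finish on another organism's template. Q5 reduces substitutions, but these are mostly scattered thinly enough for denoising to handle. Its fidelity does not prevent chimeras, and it could make more or fewer than AccuPrime under your conditions.

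DADA2 removes many chimeras, but some escape, and the survivors look like real rare variants. Just 0.2% of 50,000 reads could supply twenty false variants at five reads each, a substantial addition to a richness of a few hundred. Rarefaction would not remove that bias, and the mock would still pass, because recovering eight members says nothing about extra sequences.

I would spend the three days on a small sequencing pilot, amplifying the mock and two stool extracts with both enzymes at 22, 25 and 30 cycles. Compare the fraction of reads flagged as chimeric and, at equal depth, the unexpected mock variants surviving your full workflow, allowing for genuine differences between 16S copies. The stools matter because eight members offer relatively few chimeric pairings. If Q5 matches or beats AccuPrime, keep it, and otherwise switch back. In either case, run the survey at the lowest cycle number that gives enough library.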